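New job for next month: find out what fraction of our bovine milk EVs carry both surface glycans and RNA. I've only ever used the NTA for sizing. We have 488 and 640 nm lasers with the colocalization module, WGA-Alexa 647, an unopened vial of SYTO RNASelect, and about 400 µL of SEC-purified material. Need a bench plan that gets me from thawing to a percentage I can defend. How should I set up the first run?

Use the first run to titrate each stain, then measure overlap in a second session. Treat these amounts as starting points.

1. Thaw on ice, aliquot, and count by scatter. Reserve half for replicates.
2. Stain 10 µL portions at about 10¹¹ particles/mL with RNASelect at 0.5, 2 and 10 µM, or WGA at 1, 5 and 20 µg/mL, for 30 minutes at 37 °C in the dark.
3. Dilute in filtered PBS to your usual counting range just before reading. Choose the lowest concentrations where counts plateau. If background persists, clean up by SEC.
4. Check channel alignment with dual-color beads.
5. Run unstained, single-stained, dual-stained and dye-only samples at fixed settings. Record 488 first, since RNASelect bleaches quickly. Check each channel's dual-stain count against its single stain, because a lectin can suppress a dye added with it, though your pair may be fine. If RNA counts drop, try giving RNASelect its 30 minutes before adding WGA, then recheck both channels.
6. Add controls with 0.1% Triton X-100 for membranes, WGA preincubated with 0.2 M N-acetylglucosamine for specificity, and RNase for external RNA.
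7. Measure three independent dual stains, aiming for at least 100 double-positive tracks each.

Report background-corrected double positives as a percentage of scatter particles, with both single-channel percentages and the spread. Call it the detectable fraction, since EVs with little RNA will be missed and residual casein inflates the denominator. If many particles survive Triton, try EDTA and repeat SEC to remove casein micelles.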